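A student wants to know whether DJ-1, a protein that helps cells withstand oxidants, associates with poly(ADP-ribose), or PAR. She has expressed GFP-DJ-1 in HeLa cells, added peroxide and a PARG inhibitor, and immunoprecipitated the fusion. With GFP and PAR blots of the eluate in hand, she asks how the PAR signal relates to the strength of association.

In a simple equilibrium, the concentration of complex is B × P / (K + P), where B is total bait, P is free PAR sites and K is the dissociation constant. A weak signal can therefore mean either large K or small P.

Overexpression raises B, but it can also lower P. Excess CHD6, for example, strongly suppresses PAR formation. PARG inhibition only slows removal, so as synthesis approaches zero, the signal disappears whatever the affinity.

It follows that PAR supply must be measured for DJ-1. Blot total PAR from fusion and GFP-only cells given 5 µM PARG inhibitor, with or without 1 mM peroxide, for one hour. Preserved induction justifies co-immunoprecipitation.

Collapsed induction requires fixing P externally. Immobilize 50 µL of 10 µM biotin-PAR on streptavidin-agarose, quench with biotin and wash. Rotate 5 µL of packed beads for two hours at 4°C with 2 mg of unstressed extract containing PARP and PARG inhibitors. Wash, elute and blot for GFP beside the input.

Biotin-only beads and GFP alone establish background, while GFP-CHD4 shows that capture works. Recovery now reflects association, although excluding a bridging partner requires purified DJ-1.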